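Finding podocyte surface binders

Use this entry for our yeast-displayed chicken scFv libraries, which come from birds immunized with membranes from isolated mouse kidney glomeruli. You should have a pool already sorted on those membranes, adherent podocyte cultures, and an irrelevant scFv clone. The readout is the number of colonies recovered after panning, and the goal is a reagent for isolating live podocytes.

1. Decellularize podocyte cultures without enzymes to obtain their matrix. Glomerular preparations carry matrix antigens, most of which collagen alone lacks.
2. In every round, including the first, rock the yeast on this matrix for two hours at 4°C, because matrix binders may outnumber surface binders.
3. Pan only the unbound yeast on live podocytes, whose deposited matrix would otherwise capture the unwanted clones.
4. Calculate recovered/applied for each substrate, and repeat until cell recovery far exceeds both matrix and control recovery. Beating the irrelevant clone alone is insufficient, since matrix binders do that too.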